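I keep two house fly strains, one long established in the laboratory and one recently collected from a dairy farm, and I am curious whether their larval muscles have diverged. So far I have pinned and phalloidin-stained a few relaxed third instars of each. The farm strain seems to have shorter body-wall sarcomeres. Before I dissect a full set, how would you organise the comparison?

Start by finding out whether the farm larvae simply have smaller muscles. In Drosophila, sarcomeres lengthen as larvae grow, even within one instar, so a difference between strain averages can reflect size alone. Results vary among labs, and you should test whether the relationship applies to house flies.

1. Select one ventral longitudinal muscle that you can recognise in the same segment of every animal. Standardise your pinning, since pulling a fillet lengthens both fibres and sarcomeres.
2. Run a pilot spanning small to large third instars of both strains. Measure each fibre between its attachments, along with its sarcomere length, and plot the two by strain.
3. Estimate the likely bias as the within-strain slope multiplied by the difference in mean fibre length. See how much of your apparent effect that could cover.
4. Define a fibre-length window shared by both strains before the main dissection. This matters most. The 400–500 µm used in Drosophila is only a practical choice for that species, so derive yours from the pilot.
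5. Collect similarly sized larvae, with extras. If the strains hardly overlap, look for better-matched animals instead of extending a fitted line.
6. Calculate one mean per larva from fibres inside the window, compare strains, and give the number excluded.
7. Verify that the remaining fibre lengths are similar. Fit `sarcomere_length ~ strain + fibre_length + batch` to the larval means, and check whether each strain needs its own slope.
8. Weigh the larvae. If one strain has shorter fibres at the same mass, matching may hide a real difference, so present the unrestricted comparison too.

Also note body shape, time their crawling, and stain myosin to examine the A-band. In Drosophila, the squat Tubby phenotype comes with shorter sarcomeres, while reduced contraction can produce longer ones. Do not offer sarcomere counts as confirmation, because equally long fibres with shorter sarcomeres must contain more of them.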